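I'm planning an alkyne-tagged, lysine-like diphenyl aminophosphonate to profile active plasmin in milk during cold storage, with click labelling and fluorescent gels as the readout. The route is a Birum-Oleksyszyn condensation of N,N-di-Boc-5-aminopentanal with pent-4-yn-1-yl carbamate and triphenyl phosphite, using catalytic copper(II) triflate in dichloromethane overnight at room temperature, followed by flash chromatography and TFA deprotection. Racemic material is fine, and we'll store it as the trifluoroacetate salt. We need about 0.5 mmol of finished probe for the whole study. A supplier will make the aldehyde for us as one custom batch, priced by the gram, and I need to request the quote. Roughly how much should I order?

Your aldehyde has a molecular weight of about 301, so 0.5 mmol corresponds to 0.15 g at quantitative yield. The order depends on how far below that the route falls. Racemic product costs you no resolution, and TFA deprotection should be nearly quantitative. Keeping the product as the salt also limits attack of the free amine on the phenyl esters, so I would allow little for those stages.

The condensation is much less predictable. These reactions can work well with simple aromatic aldehydes and benzyl carbamate, but yours uses an enolisable aliphatic aldehyde that can be lost to enecarbamate formation and self-condensation. Double Boc protection prevents the nitrogen from cyclising onto the aldehyde, yet one of those groups is readily removed by Lewis acids, and you are leaving it with copper triflate overnight. Loss before condensation opens the way to a cyclic hemiaminal and its products, while loss afterwards gives usable material but splits it between chromatographic fractions. Separating the product from phenol and phosphite residues may cost more.

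I would therefore budget on about 10% overall yield. That is a planning guess from the chemistry, not a known yield for this substrate pair. At 10% you need 5 mmol, or 1.5 g, of aldehyde. At 30% you would need only 0.5 g, but at 5% you would need 3 g. A trial reaction and enough for one repeat of the preparative run bring the 10% case to about 3.5 g, before any deterioration in storage. Extra grams cost money, but running short means paying for another custom synthesis and waiting for it.

Request about 5 g, which should cover you even if the yield is nearer 5%, whereas ordering only a gram carries a real risk of falling short. Keep it frozen under inert gas, and run the condensation on about 1 mmol before committing the rest.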